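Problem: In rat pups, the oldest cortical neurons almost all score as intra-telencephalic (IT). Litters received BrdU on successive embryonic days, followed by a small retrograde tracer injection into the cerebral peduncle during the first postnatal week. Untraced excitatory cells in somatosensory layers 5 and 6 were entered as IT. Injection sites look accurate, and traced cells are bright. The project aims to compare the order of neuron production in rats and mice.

**Likely cause.** Even an accurate injection can miss an entire cohort. In mice, small peduncle injections chiefly label E13.5-born neurons and bypass those born at E12.5, which are not callosally labeled either. Treating the leftovers as IT can invert the apparent sequence.

**Remedy.** Give IT neurons their own label while their temporary callosal axons are still present.

1. Pilot injections of 0.5% fluorescent cholera toxin B directly into the corpus callosum. The mouse starting point is P5, with two sites of about 460 nl each.
2. Adjust until the tract is saturated and tracer remains confined to it at two hours.
3. Five days after injection, examine the other hemisphere. Reject brains unless most upper-layer neurons are labeled.
4. Within each layer and BrdU cohort, report the proportion of excitatory neurons carrying callosal tracer as IT.
5. Add a different peduncle tracer in several pups, and leave cells with neither label unassigned pending markers such as TLE4.

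**Caution.** Mouse ages and volumes need validation in rats. Compare injection ages, and confirm that callosal tracer largely avoids peduncle-traced and CTIP2-positive cells.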